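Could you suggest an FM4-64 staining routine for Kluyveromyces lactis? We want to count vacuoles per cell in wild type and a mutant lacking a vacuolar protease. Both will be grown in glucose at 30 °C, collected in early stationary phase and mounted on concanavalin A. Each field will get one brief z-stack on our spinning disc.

Bleaching is the usual fear, but one brief stack per field makes it minor. I would think more about scoring ageing, impaired cells once, when standard waiting times come from young, healthy ones. Until enough time passes, a late response is indistinguishable from a defective one. Stimulated horse neutrophils, for reasons unknown, can take nearly an hour to peak in oxidant output, so they look weak in a recording timed for pigs.

Your waiting time is the chase, during which dye moves through endosomes to the vacuole. Stop early and you may count endosomes, inflating the total most in the slower strain.

Saccharomyces cerevisiae needs about three hours in early stationary phase, against half an hour in log phase, and its pep4Δ and atg15Δ mutants are often unfinished at three. I can only suspect this in your species, so time each strain separately. Pulse with 2 µM for five minutes, wash and chase in spent medium, and look hourly for five hours. Choose the earliest time when rims reliably match vacuoles in transmitted light. If none does, count by transmitted light instead.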